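**Handout: Who else carries the label?**

A hasty reader takes every CD4-positive lymphocyte in rat spleen for a T cell, as a mouse panel would suggest. Yet most of the rat's marginal zone B cells, an abundant group, carry CD4 too. The T cell count comes out high unless a separate identifier, such as CD3, is required.

Fly geneticists silence calcium entry genes in the heart with the driver 4xhand-GAL4. The wings are damaged as well, probably because the driver also works in small pumps that serve them. Wing damage shortens life, so the heart is blamed for too much of the lost lifespan.

Both labels are trusted to select one population in a setting where they reach further.

**Exercise**

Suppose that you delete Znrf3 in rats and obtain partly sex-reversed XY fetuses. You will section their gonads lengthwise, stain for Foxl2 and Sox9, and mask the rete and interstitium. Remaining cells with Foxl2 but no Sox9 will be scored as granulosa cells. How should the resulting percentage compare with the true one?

**Solution**

The scoring rule is entering both a new species and a disturbed organ, where other cells may meet it. Foxl2 corresponds to CD4 or the driver, and granulosa cells to the T cells or heart. Suspect an overestimate, which would make ovarian differentiation seem further advanced than it is.

Naming the extra population takes knowledge from mice. In XY Znrf3 mutants, Pax8-expressing supporting-like cells expand, acquire Foxl2 and appear to spread beyond the rete, so masking fails to remove them. Whether rats behave alike needs checking.

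Add Pax8, count weak signal above negative-control background, and record both poles, the centre and the mesonephric border separately. Double-positive cells at the poles would support the suspicion. Unlike CD3, however, no known marker divides these types cleanly. Call Pax8-negative cells candidate granulosa cells until single-cell sequencing, alongside matched XX and XY controls, establishes the proportions.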